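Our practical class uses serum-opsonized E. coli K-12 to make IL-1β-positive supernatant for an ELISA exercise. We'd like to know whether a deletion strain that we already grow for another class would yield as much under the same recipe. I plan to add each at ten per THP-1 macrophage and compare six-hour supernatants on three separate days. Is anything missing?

Your readout lumps together how much stimulus is taken in and how strong each unit is, and such totals can make a weak stimulus look potent. Macrophages may ingest more of an opsonized mutant than of its parent, possibly making up for poorer induction per bacterium. Someone could then wrongly declare the deleted protein unimportant.

That error needs a claim about the protein or about individual bacteria, and you are making neither. You want to know how much cytokine a fixed recipe puts in the tube. Extra uptake may well occur, but IL-1β obtained that way serves your students equally well.

Run it as written. Use the class's serum, cell density and timing, confirm the inocula by plating, and include untreated cells. If the yields agree closely enough for the exercise across all three days, switch strains.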